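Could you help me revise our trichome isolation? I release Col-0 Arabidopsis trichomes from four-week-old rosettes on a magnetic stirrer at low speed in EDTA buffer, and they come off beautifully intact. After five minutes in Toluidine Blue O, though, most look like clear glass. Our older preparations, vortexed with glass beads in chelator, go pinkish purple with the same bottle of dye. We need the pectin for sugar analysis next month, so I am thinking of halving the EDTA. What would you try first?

This pattern commonly appears when intact and roughly handled trichomes get the same short stain. Beads probably damage the wall and speed dye entry, although that mechanism has not been proved. Leave the EDTA alone for now, and give your stirred cells a full hour in the dye.

Wash each preparation into PBS and take 20 µL with a trimmed tip. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O and incubate in darkness. Alongside the 60-minute tubes, set up others for 5, 30 and 120 minutes, because an hour works but is not an established minimum. Mount in buffer and tally pinkish purple, faint and clear cells. Your standard time should be one where positives have stopped increasing in both preparations.

On the same day, put some stirred trichomes in Ruthenium Red. If they redden, pectin is present and it is the toluidine conditions that need changing. I would revisit the isolation if both that stain and the extended incubation stay weak, with chemical confirmation. Neither dye excludes partial extraction, so your sugar analysis still matters.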